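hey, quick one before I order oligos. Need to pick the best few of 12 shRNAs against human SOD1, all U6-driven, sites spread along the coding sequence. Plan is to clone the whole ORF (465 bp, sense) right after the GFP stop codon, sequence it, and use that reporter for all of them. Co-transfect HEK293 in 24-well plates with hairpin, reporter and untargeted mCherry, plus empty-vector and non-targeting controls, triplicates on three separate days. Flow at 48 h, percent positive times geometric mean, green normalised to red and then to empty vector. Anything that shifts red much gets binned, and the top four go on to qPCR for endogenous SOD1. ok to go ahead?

What I need from this reporter is for green fluorescence to track cleavage of the SOD1 sequence. With the ORF after the GFP stop codon, all twelve target sites sit in the transcript's 3′ untranslated region, in the correct orientation. Cutting at any of them should destabilise the message. The insert should barely be translated, so I see little risk of a misfolded fusion or excess SOD1 distorting the readout.

I wondered whether that stop codon might now trigger nonsense-mediated decay. The strong trigger is a downstream splice junction, which a 465 bp cDNA insert is not expected to supply. A longer untranslated region could lower expression somewhat, but every hairpin and control uses the same reporter.

Site accessibility is a more plausible concern, since ribosomes traverse these sequences in native SOD1 but not in your construct. Folding and seed-mediated repression may also differ, which could reshuffle close competitors. However, you are only shortlisting, and taking four into endogenous qPCR tests them in the context that matters. Endogenous SOD1 message in HEK293 should offer little competition against abundant U6-driven hairpins.

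On the readout, GFP is long-lived, but co-transfection means there is no pre-existing pool to clear, so 48 hours is reasonable. Strong knockdown pushes cells below the positive gate, which would mislead if you used their mean alone, but multiplying by percent positive captures that loss well enough for ranking. A toxic hairpin, or one that hits mCherry, could distort the ratio. Your red exclusion catches that, while the non-targeting control reveals general effects of hairpin expression.

I would order the oligos and go ahead as planned. I am fairly confident that the risk of a poor shortlist is low, and the remaining chance of a hairpin working only on the reporter is covered by your qPCR step.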